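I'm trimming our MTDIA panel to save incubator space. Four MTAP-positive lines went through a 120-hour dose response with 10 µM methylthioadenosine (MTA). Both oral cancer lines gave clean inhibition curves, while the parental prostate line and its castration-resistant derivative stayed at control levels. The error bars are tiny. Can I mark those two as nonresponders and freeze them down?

That verdict could discard two sensitive lines. Five days can miss a response that reaches nanomolar potency by day 12, possibly because cells initially boost MTAP. Small error bars and responding oral lines cannot rule this out.

Keep both under treatment for twelve days or longer, adding a 20 µM MTA arm. Replenish medium and compounds every other day. At four-day intervals, count, expand the cultures and normalize to the appropriate MTA-only wells. Extend the run while sensitivity is increasing, and retire a line only if every curve stays flat.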